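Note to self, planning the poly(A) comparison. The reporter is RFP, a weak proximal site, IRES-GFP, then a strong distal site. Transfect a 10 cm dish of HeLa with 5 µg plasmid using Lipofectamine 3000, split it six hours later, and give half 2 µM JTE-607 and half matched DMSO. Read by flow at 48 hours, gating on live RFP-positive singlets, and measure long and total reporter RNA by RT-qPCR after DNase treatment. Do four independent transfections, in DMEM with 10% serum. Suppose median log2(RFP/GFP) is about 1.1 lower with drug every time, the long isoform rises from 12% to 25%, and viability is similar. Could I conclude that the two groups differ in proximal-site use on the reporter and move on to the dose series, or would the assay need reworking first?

Let's follow a transcript through the reporter. If it is cleaved at the proximal site, it makes only RFP. If the polymerase gets past without cleavage and the distal site is used, it makes both colours. JTE-607 inhibits the cleavage nuclease CPSF73, with sensitivity depending on the sequence around the site, so escape from a weak proximal site is a sensible response and would lower RFP/GFP, as we see.

Could the groups simply have received different amounts of plasmid? We split one transfected dish before treatment, and the ratio is measured within each cell, so that is unlikely. Could the drug favour IRES translation over cap-dependent translation, or could the RFP gate select different cells? Either might move the fluorescence, but neither would double the long fraction in extracted RNA. Leftover plasmid could inflate that fraction, but we have treated with DNase, and contamination would not explain the extra GFP relative to RFP. Similar viability also argues against our comparing different sets of survivors.

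Now we can ask whether the two measurements agree in size. RFP reports roughly all transcripts and GFP the long ones, so a rise from 12% to 25%, about 2.1-fold, predicts a fall in log2(RFP/GFP) of about 1.06. We observe about 1.1 in all four independent transfections, using a method with quite different weaknesses.

Selective stabilisation of the long RNA could in principle move both readouts, since both reflect accumulated product. But nothing here points to it, and it would require a second action of a drug whose established action already predicts the result. It means only that we should not quote these percentages as exact cleavage probabilities.

So yes, we can conclude with good confidence that the drug-treated cells use the reporter's proximal site less relative to the distal site. We should move on to the dose series with the assay as it stands.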